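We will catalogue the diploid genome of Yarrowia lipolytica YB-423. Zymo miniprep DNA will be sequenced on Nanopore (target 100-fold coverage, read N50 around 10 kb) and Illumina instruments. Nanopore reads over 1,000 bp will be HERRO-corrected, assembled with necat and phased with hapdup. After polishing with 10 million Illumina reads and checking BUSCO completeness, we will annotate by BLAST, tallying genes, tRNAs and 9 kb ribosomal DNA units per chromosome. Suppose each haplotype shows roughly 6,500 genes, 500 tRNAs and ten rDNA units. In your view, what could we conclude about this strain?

Let's ask whether our three tallies are measured on equal terms. Most genes and dispersed tRNAs have unique flanking sequence, so 10 kb reads can place them. Ribosomal units are nearly identical, tandem and 9 kb long, so a typical read covers about one. Even ten in a row would need a read exceeding 90 kb to span them, which a miniprep will rarely supply. The assembler will probably collapse or truncate the arrays, and HERRO correction may erase the few differences between copies.

Would agreement between haplotypes reassure us? Hapdup derives both from the same necat assembly, so both inherit its collapse. BUSCO checks conserved protein-coding genes, and Illumina polishing fixes bases, so neither tests array length. The error could easily be severalfold or more, since yeasts commonly carry around a hundred units or above.

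We can conclude that YB-423 has a typical Y. lipolytica complement of about 6,500 genes and 500 tRNAs per haplotype, assuming good BUSCO scores. Ten rDNA units is only the number assembled, and is probably a substantial undercount. We should map uncorrected reads to one unit and divide its depth by single-copy depth to estimate average copies per haploid genome. Counts per chromosome would need ultralong reads or pulsed-field Southern blots.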